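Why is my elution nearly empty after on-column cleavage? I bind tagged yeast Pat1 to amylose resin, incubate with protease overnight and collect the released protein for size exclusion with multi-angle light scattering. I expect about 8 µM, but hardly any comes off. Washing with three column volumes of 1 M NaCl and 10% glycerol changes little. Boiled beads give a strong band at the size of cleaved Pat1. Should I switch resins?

Pat1 has probably condensed among the beads, and a different resin would not prevent that. It condenses below 1 µM and resists salt and glycerol, so your wash is unlikely to release it. Arginine dissolves these condensates, but the amount needed rises between one hour and one day. Get it in early.

Cleave a little fresh fusion in solution at your working concentration. Within an hour of condensation, distribute it into 0, 50, 100, 250, 500 and 750 mM arginine at pH 7.5, with salt and glycerol controls and identical protein concentrations. Look for droplets, centrifuge, and run equal volumes of supernatant and unspun sample on a gel. Select the lowest concentration at which their Pat1 bands nearly match.

Check that protease activity and resin binding tolerate it, then include it during cleavage, elution and size exclusion. Omitting it from the running buffer can restart condensation. Measure the same day at two arginine concentrations that maintain solubility, since oligomers may weaken. Imaging supports this approach, but verify column recovery yourself by keeping every fraction.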